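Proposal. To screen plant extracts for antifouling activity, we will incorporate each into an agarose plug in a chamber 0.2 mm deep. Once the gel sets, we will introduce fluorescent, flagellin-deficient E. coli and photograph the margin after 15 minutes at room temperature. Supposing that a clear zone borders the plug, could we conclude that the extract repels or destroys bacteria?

Review. This readout treats absence as removal, which requires that the space was occupied to begin with. When a suspension flows around an existing body, it probably leaves a skin of stagnant liquid at the surface. Particles that merely diffuse can take far longer than the experiment to enter it.

The proposed cells are such particles. With a diffusion coefficient near 0.2 µm²/s, they would need almost two hours to cross, say, 50 µm. An inert extract could therefore be credited with a clear zone at 15 minutes. Nor could these cells swim away from a repellent.

Neither conclusion would follow, because a bare margin followed by a plateau is what non-swimmers can give through loading alone. Test this with extract-free plugs, imaging immediately. A loading gap should be there from the outset, exclude inert cell-sized beads, and admit swimmers. If swimmers also stay out, look for a gel skirt or a misplaced boundary.

For the screen itself, use motile cells, with the same strain around extract-free plugs as the non-responding baseline. Compare about four plugs per condition at matched times, in bands of 10 µm or less from the gel edge, and pursue only extracts that deplete cells relative to that swimming control.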